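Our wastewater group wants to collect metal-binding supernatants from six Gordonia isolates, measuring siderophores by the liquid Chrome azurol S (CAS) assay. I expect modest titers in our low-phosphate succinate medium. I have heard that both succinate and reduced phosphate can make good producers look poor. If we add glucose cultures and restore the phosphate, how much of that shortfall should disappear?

I can't promise a fraction for Gordonia. Carbon source can shift titers as much as fivefold, and the dependence spans genera including Pseudomonas, Nocardioides and Brevibacillus, so it deserves your attention first. Glucose will not necessarily win, because the best substrate varies by strain.

The phosphate figure is narrower. Rhodococcus erythropolis B7g can lose up to two-thirds at one-tenth phosphate, but assay dilution and run differences could account for some of that. Don't count on a tripling.

Grow your isolates side by side in duplicate, in M9-type medium without added iron. Use 20 mM glucose and 30 mM succinate separately, each at about 70 and 7 mM phosphate. Record biomass, pH and titer on days 3, 5 and 9. Dilute every supernatant and blank fivefold in water, checking that diluted medium reads like water with CAS reagent. Convert (blank − sample)/blank at 630 nm against desferrioxamine B in matching diluted medium, and multiply by five.

Give each isolate its best substrate, keeping full phosphate where it yields more and low phosphate otherwise.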